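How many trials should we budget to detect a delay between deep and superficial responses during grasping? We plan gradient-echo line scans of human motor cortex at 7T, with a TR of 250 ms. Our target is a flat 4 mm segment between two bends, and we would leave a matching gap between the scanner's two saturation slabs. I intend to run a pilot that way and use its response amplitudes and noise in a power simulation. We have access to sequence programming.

Fix the line before collecting the pilot, because its width affects both the delay and the noise in your simulation. Two vendor slabs leave a line wider than their gap in human 7T imaging. Yours would include the bends, where different layers fall at the same readout position and are summed. Closing the gap sacrifices the target's signal, and scanner experience, though unquantified, suggests that much is lost by 4 mm.

1. Program four Shinnar–Le Roux saturation bands, using 256 samples, maximum phase, 0.01% passband ripple, 0.1% stopband ripple and root flipping.

2. Separate the inner pair by 3 mm. Make each 15 mm thick, with a time-bandwidth product of 19, a duration of 7.8 ms and a 110° flip angle.

3. Give the outer pair a thickness of 120 mm, a time-bandwidth product of 2.7, a duration of 3.8 ms and a 120° flip angle. This arrangement yields about 4 mm and largely suppresses leakage in motor cortex on a Siemens 7T Terra. On another scanner, take it as your starting point.

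4. Shim and adjust transmit voltage at the segment. Collect phase-encoded FLASH with and without saturation (0.39 × 0.39 × 3 mm, TE/TR 25/250 ms, 15°).

5. Average ten central profiles and measure full width at half maximum, leakage beyond it and retained centre signal. Look for a width near 4 mm. If it reaches into the bends, reduce the inner gap while enough centre signal remains.

6. Check SAR and residual fat. Expect roughly triple the SAR, with the limit near a TR of 200 ms, so stay at 250 ms.

7. Disable phase encoding and run the grasping pilot. Estimate response shape and trial-to-trial variability at each depth.

8. Simulate increasing numbers of trials using those estimates and the smallest delay that would matter to you.

Budget the trial count at which the simulation from this four-band pilot reaches your target power, and keep the same bands for the main study.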